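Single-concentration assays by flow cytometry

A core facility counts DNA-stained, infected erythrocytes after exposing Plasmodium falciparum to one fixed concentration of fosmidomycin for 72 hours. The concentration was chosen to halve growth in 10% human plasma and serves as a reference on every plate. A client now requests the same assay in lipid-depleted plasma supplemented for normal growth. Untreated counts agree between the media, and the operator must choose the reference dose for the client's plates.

Carrying over the old dose will probably suppress growth by well over half. Fosmidomycin blocks isoprenoid production, but parasites can sustain protein prenylation by phosphorylating prenols from their surroundings. As little as 10% plasma supplies a protective amount, probably as geranylgeraniol. Depletion therefore brings the IC50 down to roughly a third, whichever instrument counts the cells. Untreated counts give no warning because salvage is dispensable without the drug.

A single concentration cannot measure this displacement, so begin with full curves. Divide plasma from each donor, leaving one portion whole and delipidating the other. Remove the solvent by dialysis, and supplement the depleted medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. These nutrients do not substitute for prenols.

The key choice is the range. If the whole-plasma IC50 is C, center the depleted series on C/3, using twofold steps from C/48 to 16C/3. Adjust until both plateaus are visible. Run matched media simultaneously, divide each donor's whole-plasma IC50 by the depleted value, and summarize the ratios logarithmically. Use the measured depleted IC50 as the new reference dose.

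Two controls test the explanation. Adding 5 µM geranylgeraniol should raise the IC50, potentially by an order of magnitude or more, so those wells need higher doses. A prenol kinase knockout, where available, needs much lower doses and should show neither rescue nor much effect of depletion. If it shifts as far as the ordinary line, investigate other causes, including leftover solvent.

The recalibrated assay still includes some salvage, possibly fed by erythrocytes or unextracted lipid. Switching to lipid-rich albumin would not abolish it, because that supplement also carries geranylgeraniol. Local calibration matters because support for the threefold figure is limited. It should not be assumed for the client's other drugs, and its clinical relevance is unknown.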